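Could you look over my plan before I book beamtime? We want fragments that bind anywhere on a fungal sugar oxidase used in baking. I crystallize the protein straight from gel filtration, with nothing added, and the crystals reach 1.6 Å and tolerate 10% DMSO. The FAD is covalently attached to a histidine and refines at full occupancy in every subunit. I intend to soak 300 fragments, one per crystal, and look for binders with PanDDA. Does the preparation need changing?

Your preparation can stay as it is. With a cofactor-dependent enzyme, the thing to check is whether the cofactor site is empty. Loops around an empty site can settle differently in each crystal, even at high resolution, and PanDDA reports those departures from the average as events. That is when you would co-crystallize with saturating cofactor.

Your FAD is covalently attached and fully occupied, so you already have the holo enzyme, and the flavin cannot wash out during soaking. Extra FAD would have no vacant site to fill.

Grow the crystals as usual, leaving out sugars and inhibitors so that their pockets remain available. Begin with about 40 solvent-only crystals and a few fragment soaks, matched in DMSO concentration and soak time. Complete the ground-state model, including any ordered terminal residues, and run PanDDA to confirm a quiet background. Then collect the rest of the library.

Inspect any leftover density beside convincing fragments, since it may show a real conformational change. Test the binders in an activity assay before calling them inhibitors.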